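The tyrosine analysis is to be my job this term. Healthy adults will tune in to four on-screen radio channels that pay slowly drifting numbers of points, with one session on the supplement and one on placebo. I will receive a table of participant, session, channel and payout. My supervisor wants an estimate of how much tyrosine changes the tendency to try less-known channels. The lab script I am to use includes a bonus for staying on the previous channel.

Most people would run the script and quote the exploration shift, and that is my first impulse too. But its staying bonus forgets everything before the last trial. In healthy adults choosing among four drifting rewards, that model gives almost no tyrosine effect on exploration. A gradually fading choice history fits clearly better and gives a borderline drop. I need both fits before I write a conclusion.

I will get each channel's expected payout μ from a Kalman filter, a running estimate that also carries its uncertainty. For unfamiliarity, U, I will count the distinct other channels sampled since that channel's last use, so it runs from 0 to 3.

The history H must restart at zero each session. After every choice, all four channels get H ← H + α(chosen − H), where chosen is 1 for the selected channel and 0 elsewhere. Fixing α at 1 reproduces the staying bonus. Estimating it between 0 and 1 lets older choices count.

My choice probabilities will be proportional to exp[β(μ + φU + ρH)], with β for consistency, φ for exploration and ρ for repetition. I will pool participants hierarchically and allow tyrosine to shift all three, plus α where it is free. Nothing else may differ between fits, or I won't know what moved the answer.

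Then I will line up leave-one-out predictive fit, α and the φ shift. Equal fit with α near 1 under both treatments lets me keep the simpler version. Better fit from the history with the same shift means I use the history and mention the agreement.

What if the shift moves? Perhaps overlooked repetition was hiding a real decrease, or perhaps the exploration and repetition shifts trade off in estimation. I will plant known shifts in φ, ρ and α in simulated data, individually and jointly, and run both models on them. If the history model untangles them and fits our real choices better, my supervisor gets its estimate. Otherwise, I will hand over both and describe the effect as model-dependent.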